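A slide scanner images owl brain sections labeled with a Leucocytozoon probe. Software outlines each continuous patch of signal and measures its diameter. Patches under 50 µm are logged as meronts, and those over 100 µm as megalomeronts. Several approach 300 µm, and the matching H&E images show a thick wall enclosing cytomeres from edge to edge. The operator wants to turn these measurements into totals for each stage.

The probe labels parasites regardless of stage, so touching meronts merge into one patch. If they fill a vessel, its wall resembles a capsule, and many meronts are logged as one megalomeront.

Diameter therefore cannot decide, and the wall must be identified. Vessels have smooth muscle or pericytes, so stain adjacent sections for smooth muscle actin. Capsules can also express actin, so seek a cellular lining, luminal erythrocytes and branches. Where these agree, reclassify the patch as an intravascular meront cluster. This approach is barely validated, so check several levels manually.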